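Twenty models of an antibody bound to its target can be averaged and still predict affinity poorly, while the same scoring function does much better on models from another program. Possibly the first program explores too few shapes, leaving errors that all its models have in common.

My other reading was on ring-shaped peptides. Repeated simulations can settle on the same wrong shape, because all face a barrier that they cannot cross. A different protocol exposes the trap. In both fields, the repeats agree partly because they were made in the same way.

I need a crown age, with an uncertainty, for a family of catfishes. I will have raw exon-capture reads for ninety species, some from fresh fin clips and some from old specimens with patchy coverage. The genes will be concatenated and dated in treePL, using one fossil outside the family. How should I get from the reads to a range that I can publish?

Several defensible routes lead from reads to a matrix, and any resampling comes afterwards. Errors introduced that early are copied into every repeat, where they add no scatter. My pipeline corresponds to the model builder, and my bootstraps to the agreeing peptide runs. With one matrix, I would risk publishing far too precise an age. The peptide remedy of pooling protocols doesn't transfer, though, since I have no assurance that the true age is the one that recurs.

In plants, processing alone can dominate the uncertainty of a treePL date while the backbone stays put. The evidence covers just one family, so I must measure the size and direction in fishes. I'll make a standard and a codon-aware alignment, and filter each to samples with at least 15%, 50% and 80% of the genes, keeping the taxa that define the crown and calibrated nodes. Each version gets fresh branch lengths, cross-validated smoothing and dated bootstraps under the same calibration. I'll choose a preferred age by data quality, and headline the spread as a sensitivity range.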